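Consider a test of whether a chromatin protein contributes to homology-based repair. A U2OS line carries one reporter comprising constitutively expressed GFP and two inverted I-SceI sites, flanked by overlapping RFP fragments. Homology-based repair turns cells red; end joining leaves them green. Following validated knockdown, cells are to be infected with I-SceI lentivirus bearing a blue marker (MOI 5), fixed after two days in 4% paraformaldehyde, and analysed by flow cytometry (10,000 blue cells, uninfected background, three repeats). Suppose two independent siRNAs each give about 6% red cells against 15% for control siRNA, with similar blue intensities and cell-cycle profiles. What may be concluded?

What does a red cell physically require? I need the reporter to be cut, its RFP fragments to be joined through their overlap, and the product to be expressed. If this protein had no role in repair, I would expect about 15% red in every group, unless knockdown changed one of the other steps.

Could a chromatin protein simply dim the reporter? It could, but losing 60% of the positives would take substantial silencing or a red population sitting right against the gate. Constitutive GFP from the same locus would reveal silencing in the data already collected, so I can check that directly.

Could there be less cutting? Uncut cells stay green, just like end-joined ones. However, similar blue intensities argue for similar nuclease delivery, and an actively transcribed locus exposed to I-SceI for two days should be reasonably accessible. Cutting would have to fall by more than half, which I think unlikely without a visible change in expression. The matched cell-cycle profiles also argue against a shortage of resection-competent cells, and two independent siRNAs make a shared off-target effect improbable.

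I would conclude that the protein promotes homology-based repair of this reporter, with knockdown reducing the yield by about 60%. Since flanking repeats can be joined by single-strand annealing, I would not extend that specifically to RAD51-dependent recombination, or infer that end joining has increased. The stated question is answered, and an siRNA-resistant rescue would strengthen the case.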